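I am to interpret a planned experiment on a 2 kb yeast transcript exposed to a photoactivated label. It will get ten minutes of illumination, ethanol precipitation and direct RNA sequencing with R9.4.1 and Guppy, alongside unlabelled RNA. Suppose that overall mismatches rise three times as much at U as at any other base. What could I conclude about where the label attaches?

I would be inferring the site of a change from the site of a misreading. With a detector that reads overlapping stretches, those can differ. Errors probably collect on whichever nearby unit was hardest to recognise to begin with.

My detector spans roughly five bases, and U is its least dependable call. Biotinylated C and pseudouridine both put most of their extra mismatches at U. I don't know that this label does so, but a U excess could easily make me overlook attachment to cytidine.

So I could say that the treatment affects the reads, but I couldn't yet name a base. For that I need several independent unlabelled preparations, with their error rates subtracted position by position. I'll rank the differences and ask which base is enriched in the top 5%, against the bottom 5% and overall composition. I'll treat the answer as a candidate, and test the ranking on known modified versions of this transcript.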